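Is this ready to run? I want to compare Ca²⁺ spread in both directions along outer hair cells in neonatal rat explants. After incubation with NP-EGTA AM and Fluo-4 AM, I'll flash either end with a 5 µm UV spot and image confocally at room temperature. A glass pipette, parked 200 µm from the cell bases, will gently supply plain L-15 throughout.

Best answer: Most people would ask about background from loaded neighbours, but your confocal sectioning deals with that.

What caught my eye was a pipette at one end of the path, because apparatus that acts on every specimen can write its own effect into the baseline. Plant physiologists meet this when frequent measuring pulses seem to inhibit chilled leaves and mimic cold injury. In hair cells, a whole-cell pipette can slow approaching Ca²⁺ and produce a false asymmetry, probably by continually feeding in unspent cage, which is a chelator.

That requires a reservoir of cage open to the cytoplasm. Your pipette contains none and never touches the cell, so go ahead. Start with flashes near 5 ms, lengthening them only until the far end responds. Fit distance against half-rise time, and compare directions within each batch at similar response amplitudes.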